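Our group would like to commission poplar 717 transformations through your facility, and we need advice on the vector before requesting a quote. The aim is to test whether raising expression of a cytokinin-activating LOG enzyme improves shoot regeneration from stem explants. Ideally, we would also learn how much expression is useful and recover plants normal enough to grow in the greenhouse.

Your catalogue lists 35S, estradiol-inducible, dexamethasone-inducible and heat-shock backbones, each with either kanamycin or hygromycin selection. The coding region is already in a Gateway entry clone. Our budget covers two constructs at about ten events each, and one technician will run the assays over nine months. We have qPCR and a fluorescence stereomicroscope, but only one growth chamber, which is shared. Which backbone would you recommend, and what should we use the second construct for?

I'd recommend the estradiol-inducible backbone with kanamycin selection for LOG, and the same backbone driving a fluorescent reporter as your second construct. Estradiol lets you vary expression within each event, then withdraw it for rooting and greenhouse growth. Kanamycin selection is routine in 717.

Constitutive 35S expression risks poor rooting and abnormal growth, and may favour recovery of weak expressers. Heat shock is awkward in a shared chamber and can itself affect regeneration. Dexamethasone is the best fallback if estradiol induces poorly, although GVG-based versions can cause growth defects of their own.

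The reporter controls for transformation, the inducer and the activator protein, and your stereomicroscope will show whether induction reaches the cut surfaces where shoots form. GFP works with a filter that blocks chlorophyll fluorescence. I'd leave LOG untagged to preserve its activity. A catalytically inactive LOG would be the better second construct only if proving dependence on enzyme activity is your priority.

Screen all ten LOG events by qPCR after 24 hours with and without 10 µM estradiol, then keep three or four with low background and good induction, plus two reporter events. Test 0, 0.1, 1 and 10 µM with matched DMSO, refreshing plates weekly. Aim for about 30 explants per treatment across at least three plates, matched for internode position, and repeat the informative doses twice more. Score the proportion regenerating and shoots per explant at four to six weeks, relating both to measured expression.

Compare LOG events with identically treated reporter and wild-type explants at every dose, including zero. Leaky expression of a hormone-activating enzyme may be enough to improve regeneration, a gain you would miss by comparing only induced with uninduced explants. If uninduced events beat the controls, check that the gain tracks background expression across independent events. If explants allow, also try delaying induction until just before divisions begin, since timing may matter.

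Include a reduced-cytokinin medium, because 717 already regenerates well and the standard recipe could hide a benefit. Your technician can find a suitably marginal concentration with wild-type explants while the transformations are underway.

Allow roughly four to six months for rooted events and another one or two for multiplication, so ideally start the technician's nine months near delivery. For the quote, send us the entry clone map, confirm that it includes a stop codon, and specify recovery without estradiol.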